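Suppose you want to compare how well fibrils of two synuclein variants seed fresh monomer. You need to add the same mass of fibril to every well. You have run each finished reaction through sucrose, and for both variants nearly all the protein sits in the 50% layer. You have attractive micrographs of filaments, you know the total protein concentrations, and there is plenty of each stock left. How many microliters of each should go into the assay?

That depends on fibril concentration, which you haven't yet measured. Dense oligomers can share that bottom layer, and pictures cannot weigh them, so an underdosed variant might look like a poor seed. Spin each stock in plain buffer at 100,000g for 30 minutes. Fibrils pellet, while those oligomers stay up. Total concentration minus supernatant concentration gives fibril concentration; divide your desired mass by that. Then put the supernatant on the gradient to learn how much monomer and oligomer accompany your dose. The evidence rests mainly on one variant, so check both separations by microscopy.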